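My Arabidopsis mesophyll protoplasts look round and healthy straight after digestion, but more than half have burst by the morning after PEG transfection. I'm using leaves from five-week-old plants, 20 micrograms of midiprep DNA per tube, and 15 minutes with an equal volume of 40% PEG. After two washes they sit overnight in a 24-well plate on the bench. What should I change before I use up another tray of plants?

I'd first cut the PEG exposure to five minutes and check the overnight conditions. Fifteen minutes is within the usual range, but it can be too much for a fragile batch, and five is often enough. Make the 40% PEG 4000 fresh with 0.2 M mannitol and 100 mM calcium chloride, mix by gentle tapping, and stop with at least two volumes of W5. Spin at 100 g for two minutes with a low brake, and use wide-bore tips.

The next suspect is the overnight medium or the plate. Use fresh WI (0.5 M mannitol, 20 mM KCl, 4 mM MES, pH 5.7) or W5. Rinse the wells with 5% calf serum or 1% BSA, since protoplasts stick to bare plastic and rupture. About 250 to 300 microlitres per well keeps them shallow, and a humid box at 22 to 23 °C, away from windows, prevents drying and overheating.

Your DNA amount is normal for 100 microlitres containing about 20,000 cells, but contaminants can be toxic, and dilute DNA in water causes osmotic shock. Aim for 10 microlitres at 2 micrograms per microlitre, and reprecipitate it or use an endotoxin-free prep if in doubt.

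You can separate these with a few leaves. Set up untreated cells, PEG without DNA for five and 15 minutes, and PEG with DNA for five minutes. Split each between WI and W5 in coated wells, add one well of untreated cells under your old conditions, and count after washing and the next morning. Losses with PEG alone point to PEG or handling, extra losses with DNA point to the prep, and losses in untreated cells under only some conditions point to the medium or plate.

If untreated cells die everywhere, go back to the plants. Use fully expanded leaves from unstressed, unbolted plants about four weeks old, digest for no more than three hours, and rest the cells in W5 on ice for 30 minutes.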